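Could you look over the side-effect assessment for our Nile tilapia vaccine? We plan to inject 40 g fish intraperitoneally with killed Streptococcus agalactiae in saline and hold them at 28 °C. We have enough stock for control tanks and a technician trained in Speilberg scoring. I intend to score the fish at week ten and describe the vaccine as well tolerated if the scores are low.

Keep the scoring, but use it only to describe adhesions, which are what it mainly grades. Juvenile rainbow trout at 15 °C score low three weeks after Aeromonas salmonicida bacterin even though plain bacterin commonly leaves pigment spots, and bacterin with CpG swells most abdomens with fluid. The swelling has cleared by week ten. Those frequencies aren't established for tilapia or your antigen, so check your own formulation as follows.

1. Add an examination at about three weeks.
2. On both dates, give a blinded technician vaccinated, saline-injected and uninjected fish from matching conditions.
3. Log distension and abdominal fluid for every fish, independently of any grade.
4. Next to the Speilberg score, rate pigment and adhesions individually from 0 (none) to 3 (extensive).
5. Compare the vaccine and saline groups. Additional pigment or fluid with equally low scores means your vaccine causes a reaction that the scale misses.

Put the early sampling in the protocol now, and word your tolerance claim from the full record.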